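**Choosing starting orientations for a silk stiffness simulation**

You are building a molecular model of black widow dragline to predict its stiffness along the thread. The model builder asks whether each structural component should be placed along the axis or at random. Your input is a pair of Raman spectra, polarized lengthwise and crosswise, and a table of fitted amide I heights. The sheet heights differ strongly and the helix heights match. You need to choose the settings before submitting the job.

Measure the polarization at 1266, 1241 and 1416 cm⁻¹ before selecting random helices. Axial α- and 3₁-helices overlap at 1658 cm⁻¹ with opposite preferences, so matching heights can hide order that your stiffness prediction would then omit.

Refit the two spectra simultaneously from 1150 to 1750 cm⁻¹, keeping their relative scale and linking peak positions, widths and shapes. Allow about six amide III components. From each pair of heights, compute P = (I∥ − I⊥)/(I∥ + I⊥), taking errors from replicates and perturbed refits.

- If 1266 and 1416 cm⁻¹ are distinctly polarized, build oriented helices, probably of both kinds.
- If all helical bands lie tightly around zero, random placement is defensible.
- If only 1241 cm⁻¹ responds, sheets could be responsible. For this or any other unclear pattern, simulate both arrangements.

The spectra cannot fix the helix ratio and alignment strength independently, so run a range of each. Support for such mixtures is still limited, and solid-state ¹³C NMR can help check yours.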